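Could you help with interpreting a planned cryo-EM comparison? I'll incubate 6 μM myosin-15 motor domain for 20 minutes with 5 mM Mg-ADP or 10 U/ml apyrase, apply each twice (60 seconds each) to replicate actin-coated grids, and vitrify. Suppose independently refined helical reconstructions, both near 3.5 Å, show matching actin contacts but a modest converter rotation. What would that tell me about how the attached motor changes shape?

I first ask whether the treatments do anything besides set the motor's nucleotide state. Apyrase reaches the grid with the myosin, but ADP within F-actin is buried and exchanges very slowly, so two minutes should not strip it. The AMP and phosphate produced bind myosin too weakly to matter at these levels. On the other side, 5 mM Mg-ADP adds some ionic strength and perhaps a trace of ATP. The motor should consume that ATP, especially once it meets actin, and the extra salt is more likely to alter occupancy slightly than to rotate the converter. ADP density in one pocket and its absence from the other would confirm the states.

Then I consider whether blotting, the air-water interface or averaging could create the rotation. Both samples receive the same handling, and motors project in all directions around the filament, so a consistent surface-induced difference is unlikely. The converter will probably be less well resolved than the overall 3.5 Å, but movement of a whole domain can be measured at lower resolution. I would align on actin, filter both maps equally and check that the shift exceeds the variation between half-maps.

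I would read the result as showing that ADP release is accompanied by a modest converter rotation, and by implication a small additional lever swing, while the motor keeps essentially the same grip on actin. This describes the change between two strongly bound states. It does not measure the main power stroke, the rate of the transition or its sensitivity to load.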